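Can a result repeat perfectly and still mislead you? Take software that predicts which proteins bind. A program that mostly proposes proteins binding themselves scores splendidly, because such pairs are much likelier to be real. Fresh experiments confirm them, too. Yet it may have found hardly any new partners.

Repetition confirms an incidental advantage as faithfully as a real one. Keep that in mind for this planning problem.

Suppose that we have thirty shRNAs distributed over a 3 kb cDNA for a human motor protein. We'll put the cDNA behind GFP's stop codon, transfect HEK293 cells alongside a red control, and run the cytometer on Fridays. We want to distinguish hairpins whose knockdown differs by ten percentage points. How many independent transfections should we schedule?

Before you reach for a power calculation, notice that each competitor keeps the same position in every run. Any advantage that comes with it survives averaging, while the error bars shrink around the wrong answer.

Our hairpins are the programs, and a site close to GFP is the easy guess. We know from this assay that inserts of 1.5–3 kb can understate knockdown, and that sites farther from the junction tend to look weaker. Extra Fridays could therefore make us very confident that the better hairpin is worse.

So spend the first weeks cloning. Split the target into overlapping reporters of about 400–650 bp, and test each hairpin on its own fragment, with separate controls for each fragment. Run a pilot, estimate the variation between transfections, and calculate your replicate number from that. Also compare hairpins shared by neighbouring fragments. If those readings disagree by more than ten points, retest the sites closer to GFP, and meanwhile call a ten-point gap a tie.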